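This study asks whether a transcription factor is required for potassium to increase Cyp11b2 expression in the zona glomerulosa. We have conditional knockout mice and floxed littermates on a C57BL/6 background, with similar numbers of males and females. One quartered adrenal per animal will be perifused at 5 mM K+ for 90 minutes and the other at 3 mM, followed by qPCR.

**The primary comparison will use females only.** A knockout can reveal a lost response only where control tissue responds. Female fragments should show roughly twofold induction, but male fragments are expected to show none. Males could therefore make an essential gene look dispensable, and combining the sexes could shrink the genotype effect by about half.

For each mouse, we will normalize Cyp11b2 Ct to a reference gene and calculate ΔΔCt as the 5 mM value minus the 3 mM value. Genotypes will be compared on this scale with Welch's t-test, and fold changes reported as 2^(−ΔΔCt).

Floxed females will be piloted first and should average near −1. Their standard deviation, s, gives the number needed per genotype as approximately 16s²/d², for a difference of d cycles at 80% power. All mice will receive overnight chow below 0.02% potassium, although its separate contribution is unknown.

Male results will be reported separately as exploratory. The expectation for males rests on little evidence, so we will inspect floxed males for induction before interpreting any male genotype comparison.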